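PET cell tracking is meant to reveal where injected cells go, by following a radioactive metal placed inside them. Once some die, however, the freed metal circulates and lodges in the skeleton. The scan then shows more cells in bone than ever arrived.

Fluorescent reporters in roots are meant to reveal where a gene is active. Some mCherry protein can escape its intended compartment and enter adjoining cells, drawing the boundary too wide. Each method detects its label faithfully, whether or not the source accompanies it.

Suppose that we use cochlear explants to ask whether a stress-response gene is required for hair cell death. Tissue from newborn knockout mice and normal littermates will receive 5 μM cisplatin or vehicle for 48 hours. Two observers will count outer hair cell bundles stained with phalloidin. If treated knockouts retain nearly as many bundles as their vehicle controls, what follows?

Only the retention of bundles follows. The bundle, like the metal or the fluorescent protein, is being read as proof of something unseen, in this case a cell body. Should it remain when the body is lost, the knockout will look more resistant than it is, and a gene that merely contributes to death may be declared essential.

Cisplatin can cause exactly this decapitation. In ordinary explants it affects about 7% of cells, compared with the 2% that makes bundle counting tolerable for gentamicin. The rate in the knockout is unknown. Label all four groups with both phalloidin and anti-myosin VIIa, and trace each bundle to a body in single optical sections. Claim full protection only if the count of these complete cells matches that in the knockout's own vehicle controls.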